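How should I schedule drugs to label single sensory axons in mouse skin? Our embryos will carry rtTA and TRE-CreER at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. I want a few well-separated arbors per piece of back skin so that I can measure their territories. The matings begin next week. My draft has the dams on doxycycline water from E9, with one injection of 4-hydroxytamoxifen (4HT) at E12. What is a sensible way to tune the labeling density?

**Best answer:** Test the doxycycline start date before tuning anything else. A Tet-responsive promoter left idle in the early embryo can stop responding, probably through epigenetic silencing. Since 4HT only activates CreER that has already been made, your E9 schedule could give blank skin at every dose.

In retina, these alleles need doxycycline from E2–E4, and starting after about E5 yields little or nothing. That window is roughly mapped and may differ in sensory neurons, so check it:

1. Check plugs daily, and assign dams to an E3 or an E9 start.
2. Give 1 mg/mL doxycycline in water through E13, as a pilot concentration.
3. Inject both groups intraperitoneally with the same 4HT dose at E12.
4. Include doxycycline-only litters for background, and litters given doxycycline from conception plus 4HT as positive controls.
5. Count traceable arbors, fix the better schedule, and then titrate 4HT for your reporter.

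Avoid making exposure from conception your default, because it can allow recombination without 4HT and weaken your control of timing.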